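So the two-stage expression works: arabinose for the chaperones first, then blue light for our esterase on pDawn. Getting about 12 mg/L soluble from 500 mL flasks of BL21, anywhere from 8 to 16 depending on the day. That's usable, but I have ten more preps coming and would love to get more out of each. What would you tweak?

I'd tune the temperature and induction point first, using 50 mL cultures. Compare soluble and pellet fractions on a gel to choose your direction:

1. If much of the esterase is insoluble, cool to 18 to 20 °C before illuminating, express overnight, and give the chaperones an hour's head start.
2. If there's little in either fraction, add light from several sides, since dense cultures shade themselves. Try TB in baffled flasks, at most one-fifth full, for more biomass.
3. To reduce the daily swing, use fresh transformants, keep starters dark, and fix the lamp distance and induction OD600 at around 0.6. Ordinary BL21 consumes arabinose, so top it up at light induction.

If one trial brings no gain, your yield is respectable, so just run two flasks per prep.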